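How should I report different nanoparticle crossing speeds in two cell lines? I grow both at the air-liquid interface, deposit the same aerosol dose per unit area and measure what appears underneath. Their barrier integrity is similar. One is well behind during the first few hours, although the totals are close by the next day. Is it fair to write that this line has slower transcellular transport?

That wording could credit the cells with a delay that happens before particles reach them. Air-exposed lines maintain liquid films that can differ severalfold in thickness. A thicker film means a weaker suspension and a longer trip, which could produce just the pattern you describe.

Measure the films when you would normally expose. Using around ten spare inserts per line, collect the liquid by micropipette without rinsing. Multiply microlitres by ten and divide by cm² to get micrometres. Under about 10 µm, give an upper bound or image confocally. Add the depth your aerosol deposits. Ten times the dose in ng/cm², divided by that total, estimates the starting µg/mL.

Next, rerun the time course, keeping surface liquid (two apical rinses), cells and basal medium apart. Does the slow line have the thicker film, with more particles remaining in it early on? If so, match the depths, verify the barriers and look again, since this explanation hasn't been established. If depths already match, or you only compare late, low-dose totals, there is less to worry about.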